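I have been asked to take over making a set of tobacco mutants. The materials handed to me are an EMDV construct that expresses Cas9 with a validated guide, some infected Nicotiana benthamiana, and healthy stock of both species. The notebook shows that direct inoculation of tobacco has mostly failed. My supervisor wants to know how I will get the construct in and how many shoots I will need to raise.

I need a graft, and my instinct is to put tobacco on top, where phloem flow should carry the virus. That would probably cost me two thirds of the editing. Tobacco goes underneath as the rootstock, and I inoculate its N. benthamiana scion after a week of healing. The evidence is slim, so I will sequence the symptomatic tobacco leaves first.

Infected cells apparently make shoots less readily, so I expect an edited fraction of only half the leaf frequency. My shoot count is edited plants wanted divided by that fraction, plus a margin.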